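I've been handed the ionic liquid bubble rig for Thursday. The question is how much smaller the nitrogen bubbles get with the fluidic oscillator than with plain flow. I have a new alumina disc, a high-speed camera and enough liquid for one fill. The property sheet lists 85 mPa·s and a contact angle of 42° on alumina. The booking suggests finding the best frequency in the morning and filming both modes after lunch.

A viscous liquid with a 42° contact angle could be pulled into the pores by reverse pulses and stay there. After morning tuning, my steady bubbles might be 25–45% too small, hiding much of the benefit. Lunch may not reset that, since recovery could take half an hour or require drying.

I'll start with the dry disc and film every steady baseline first, once size settles, spacing the clips to reveal drift. Any tuning happens with the cell isolated. Then I'll oscillate at matched outlet flow and report 1 − (oscillatory mean/original steady mean).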